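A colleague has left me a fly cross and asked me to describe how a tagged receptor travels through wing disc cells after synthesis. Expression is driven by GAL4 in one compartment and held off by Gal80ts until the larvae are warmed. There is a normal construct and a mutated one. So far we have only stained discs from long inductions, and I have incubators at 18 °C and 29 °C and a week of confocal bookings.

A quick look could leave me with two false conclusions: that a briefly warmed disc expresses nothing, and that any dots I do find are endosomes. For Notch, a mere two hours can yield a sprinkling of separate positive cells, and their dots are ER around the nucleus. If I wait for the compartment to brighten, I lose both the isolated cells and the common starting point.

First I will check that the constructs share an insertion site. I will keep the larvae at 18 °C, move them to 29 °C for two hours, and dissect a portion at once. The others go back to 18 °C, to be fixed one, two and four hours afterwards.

My effort belongs in examining that first sample. I need a high-power objective, stacks covering the whole height of the cells, and the undriven compartment as my measure of background. Finding nothing after that search means a longer pulse. Finding touching cells means a shorter one.

Next I need markers, borrowing my expectations from Notch. Calnexin should match the earliest puncta. Golgin84 should match signal above the nucleus an hour later. At two hours I expect label across the apical membrane, which I can compare with endogenously tagged receptor. At four I will add Rab5, Rab7 and a DNA stain for endosomes and nuclei. If the tag is intracellular, nuclear label would suggest cleavage without demonstrating transcription. I will trust the series only if it progresses in order.

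Should we want clearance from the membrane too, I will need a separate run, with roughly 14 hours of induction and 28 of chase.

These times have only narrow, qualitative support, so my normal construct must calibrate them. I can report an obvious block in the mutant, but matching pictures will not prove equal rates, and I cannot assume what fraction of cells will respond.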